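CD3 is the surface protein by which we recognise a T cell. But culture natural killer cells with activated T cells, and some pick up CD3 on contact. The cytometer detects it faithfully, and our usual rule throws those cells out as the wrong type.

Now picture antibody-secreting cells being loaded into microscopic cups, each meant to trap its occupant's output. The cups share one liquid, so stray antibody coats cups whose occupants secrete none. In both cases, we detect the right molecule and attribute it to the wrong cell.

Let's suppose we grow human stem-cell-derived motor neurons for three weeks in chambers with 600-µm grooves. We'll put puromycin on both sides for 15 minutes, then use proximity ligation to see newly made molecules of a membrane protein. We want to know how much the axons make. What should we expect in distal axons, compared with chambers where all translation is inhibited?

Notice that two connected places are being labelled, and we intend to read one as though it stood alone. Whenever a product can be handed on, the receiver looks more productive than it is. Our donor is the cell body, and our receiver is the axon. So we might see puncta above background even if these axons make none of the protein.

Surely it's too far? Covering 600 µm in 15 minutes takes under one micrometre per second, which fast transport can manage. In rat cortical neurons, puromycin given only to cell bodies can produce axonal signal across 750 µm in that time. Nobody has established the route, and for our motor neurons it's a suspicion to test.

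We can't mop up the traveller as we could stray antibody, but we can choose where labelling happens. Give puromycin only to axons, with less fluid on that side, and fix immediately. The cell bodies should be dark, and the axons should exceed inhibitor-pretreated ones if synthesis is local. Then reverse the arrangement in sister chambers, and count how much signal reaches the axons.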